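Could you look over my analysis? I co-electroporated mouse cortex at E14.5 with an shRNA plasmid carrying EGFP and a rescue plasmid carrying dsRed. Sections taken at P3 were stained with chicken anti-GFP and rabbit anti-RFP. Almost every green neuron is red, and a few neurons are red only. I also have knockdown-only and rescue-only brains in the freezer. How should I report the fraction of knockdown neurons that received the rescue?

Stain the knockdown-only brains before reporting anything. Some rabbit anti-RFP antibodies also bind EGFP, so neurons lacking the rescue can look double-positive. Successful co-electroporation predicts the same picture, and your red-only neurons show merely that dsRed gives no green signal.

1. Process both single-plasmid controls with every antibody, matching the experimental fixation and imaging.
2. Measure red signal in dim through bright knockdown-only neurons. If they stay at background, your staining is suitable for counting.
3. If they are red, repeat without anti-RFP. Loss of signal implicates that primary. Persistence suggests secondary binding, bleed-through or autofluorescence.
4. Replace a cross-reacting antibody and repeat the controls, or image native dsRed in spare sections without anti-RFP, accepting that you may miss dim neurons.
5. Choose a threshold that leaves knockdown-only neurons red-negative and rescue-only neurons detectable. Then report double-positive neurons divided by all green neurons for each brain.

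Many anti-RFP antibodies are specific, and the evidence for this problem is limited to cultured cells, so let your own control sections decide.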